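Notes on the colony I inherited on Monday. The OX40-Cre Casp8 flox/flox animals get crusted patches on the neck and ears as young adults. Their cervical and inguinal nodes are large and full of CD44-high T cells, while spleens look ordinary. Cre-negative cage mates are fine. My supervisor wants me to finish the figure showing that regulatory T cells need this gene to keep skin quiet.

The deciding experiment is to swap marrow and see whether disease travels with it. This Cre line also hits normal epidermis and follicles, so I probably have a keratinocyte knockout on top of the T cell one. Damaged skin could activate perfectly normal T cells, and big draining nodes with an ordinary spleen fit that explanation. Cage mates cannot resolve it.

In one arm, irradiated Cre-negative CD45.1 mice get mutant marrow or Cre-positive marrow with normal Casp8. In the other, mutants and controls get wild-type CD45.1 marrow. I will check chimerism at eight to twelve weeks and keep scoring lesions. Crusting confined to mutant hosts would point to skin. Crusting that accompanies mutant marrow would justify purified T cell transfers, using large numbers to limit lymphopenia-driven activation.

Meanwhile I will weigh mesenteric nodes and test sorted keratinocytes for deletion, since I cannot assume every allele recombines equally. A Rag-deficient cross would also help, because lesions that persist there, even with later onset, do not require T cells. The figure has to wait.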